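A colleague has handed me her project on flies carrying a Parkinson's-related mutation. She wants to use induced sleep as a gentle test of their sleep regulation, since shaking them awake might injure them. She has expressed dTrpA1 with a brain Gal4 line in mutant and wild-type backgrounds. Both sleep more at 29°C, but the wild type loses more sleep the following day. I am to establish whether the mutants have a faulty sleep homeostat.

Before comparing homeostats, I need to know whether this assay measures one. The driver may also label ventral nerve cord neurons, and those could produce the next-day loss independently of the brain-induced sleep. The mutation might then simply alter a cord aftereffect. Her parental controls cannot distinguish these explanations.

I will repeat both backgrounds with and without tsh-Gal80 to block cord expression, alongside matching parental controls, keeping her sex and lighting choices. GFP imaging at fixed settings must show a dark cord and labelled target cells. If the target expresses tsh, this approach will not work.

For the warm day and the recovery day separately, I will take each group's change from baseline, subtract the control change, and test whether Gal80 alters the result.

The wild type matters most. If it sleeps just as much during activation but no longer loses sleep afterwards, I cannot treat her readout as homeostatic. If both phases survive, homeostasis remains a candidate. Such splits are little tested across drivers, so I will not assume either outcome.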